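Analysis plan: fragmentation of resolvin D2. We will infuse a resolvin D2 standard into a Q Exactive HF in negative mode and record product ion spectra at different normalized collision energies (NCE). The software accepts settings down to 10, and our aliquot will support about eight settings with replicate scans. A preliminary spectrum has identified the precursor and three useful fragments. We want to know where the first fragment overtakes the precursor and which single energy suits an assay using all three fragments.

Settings will be allocated after a short initial check. Crowding them between 10 and 16 might seem the best way to catch early fragmentation, but lipid mediator spectra on this instrument often barely change below about NCE 18. Half the aliquot could go on repeating one spectrum.

1. We will first acquire replicate scans at 10, 18 and 20. If 10 and 18 agree within scatter, nothing will be run between them. If they differ, we will add settings below 18. If 20 also agrees, we will search higher for the plateau's edge. This check is necessary because 18 is not established for every compound and the cause is uncertain.

2. Assuming an edge near 18, the remaining settings will be 22, 24, 27, 32 and 40, so that spacing is tightest where change begins.

3. Ions will be extracted within 5 ppm and divided by the summed intensity in their scan.

4. Excluding points below the edge, we will fit each ion to

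   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

   where E is NCE, s is scale, δ is shift, and μ and σ govern position and width. Bounded Levenberg-Marquardt least squares will keep σ and E+δ positive. From a grid of starting values, we will retain the fit with the lowest Akaike information criterion. At least five distinct energies are required, with the entire plateau counting once.

5. Residuals will be plotted against energy and inspected for trends at both ends. Any above 0.1 will prompt review.

6. The assay energy will maximize the product of the three fragment curves. All predictions will be restricted to energies above the edge. If the first fragment already exceeds the precursor on the plateau, the crossover will be reported as unresolved, without extrapolation.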